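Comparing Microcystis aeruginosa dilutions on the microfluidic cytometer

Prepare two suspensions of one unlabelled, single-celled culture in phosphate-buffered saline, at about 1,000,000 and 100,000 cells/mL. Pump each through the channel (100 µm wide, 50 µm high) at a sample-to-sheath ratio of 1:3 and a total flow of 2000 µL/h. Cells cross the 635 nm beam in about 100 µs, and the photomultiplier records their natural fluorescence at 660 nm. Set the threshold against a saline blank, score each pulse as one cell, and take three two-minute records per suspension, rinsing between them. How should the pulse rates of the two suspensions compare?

The pulse rate depends on how much sample passes the beam each second. A total flow of 2000 µL/h at a sample-to-sheath ratio of 1:3 gives 500 µL/h of sample, or about 0.139 µL/s. The two suspensions therefore deliver about 139 and 14 cells per second. Microcystis contains phycocyanin and allophycocyanin, which absorb at 635 nm and emit around 660 nm, so unlabelled cells should stand well clear of the saline blank.

One possible distortion is that two cells cross the beam together and register as one pulse, which would affect the denser suspension more. At 139 cells per second and 100 µs per crossing, the beam holds an average of only 0.014 cells. With random arrivals, roughly 1.4% of counts would be lost in the dense suspension and 0.14% in the dilute one. A 10% loss would require about 1,000 cells per second, over seven times the expected rate. Colonies would also merge signals, but this culture is single-celled, and any constant fraction of dividing pairs would cancel in the ratio.

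Cells could also float or settle in the sample reservoir, changing the concentration delivered. Single cells a few micrometres across move only slowly under gravity, so this should matter little over a few two-minute records from a freshly mixed suspension. It would also affect both dilutions in similar proportion.

The denser suspension should therefore give very nearly ten times the pulse rate of the dilute one, about 137 against 14 pulses per second, for a ratio of about 9.9. That corresponds to roughly 16,400 and 1,660 pulses per record if the nominal concentrations are accurate and all cells are detected. The slight shortfall from tenfold is comparable to ordinary counting and pipetting error and needs no correction.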